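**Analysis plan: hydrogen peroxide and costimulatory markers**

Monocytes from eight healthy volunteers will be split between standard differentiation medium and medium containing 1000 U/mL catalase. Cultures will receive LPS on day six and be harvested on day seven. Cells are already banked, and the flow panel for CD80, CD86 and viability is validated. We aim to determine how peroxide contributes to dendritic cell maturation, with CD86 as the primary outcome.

**Rationale.** We will not equate catalase treatment with intracellular oxidant depletion. Sustained scavenging can increase the intracellular signal by roughly half, possibly through compensatory production. Because support is limited, comparisons will be two-sided.

**Measurements.** Supernatant H₂O₂, assayed with Amplex UltraRed and peroxidase, will verify treatment. CellROX will be a separate outcome in the same cultures on days one and seven. Each arm's unstained median will be subtracted before calculating donor-level catalase/control ratios. Increased brightness will not justify exclusion.

**Primary comparison.** Both arms will receive vehicle, MitoQ or DPI. Doses will be titrated from 20 nM MitoQ and 10 µM DPI to suppress the signal with viability intact. For each donor and additive, we will calculate D = log(CD86 with catalase / CD86 without catalase).

**Interpretation.** If D is negative with vehicle and approaches zero under suppression because catalase-treated cells regain CD86, we will infer a contribution from increased intracellular oxidants. If suppression instead lowers control CD86 or worsens the deficit, we will favour oxidant loss. These reagents cannot establish the oxidant's identity or source.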